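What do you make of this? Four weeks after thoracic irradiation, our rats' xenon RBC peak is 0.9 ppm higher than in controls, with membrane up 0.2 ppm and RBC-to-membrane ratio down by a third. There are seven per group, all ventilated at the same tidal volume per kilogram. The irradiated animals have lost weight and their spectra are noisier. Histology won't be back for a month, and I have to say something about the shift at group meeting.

I'd present the shift as provisional, but plausibly a sign of poorer blood oxygenation. The lower ratio fits radiation injury at four weeks, and in rats the RBC peak appears to move up as oxygenation falls, opposite to human blood.

I'd consider three explanations, in this order:

- The blood you detect may really be less oxygenated. Injury impairs oxygen transfer. Lighter rats also received smaller breaths, although weight loss doesn't shrink lungs proportionally, so they may have been underventilated. Check airway pressures and oxygen fraction, and set future volumes from pre-irradiation weight.
- The fit may be displacing a weak RBC peak. Beside a large membrane peak, small phase or lineshape errors matter. Take control data, reduce the RBC component by a third, match the irradiated linewidths and noise, and refit a few hundred times. If the shift appears, use complex time-domain fitting with separate phases and try a Voigt membrane line.
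- The reference may have moved. Altered aeration changes susceptibility and can shift the gas peak. That could explain the 0.2 ppm common to both peaks, leaving 0.7 ppm, so compare RBC-to-membrane separation for each rat.

The quickest check before the meeting is to align, phase and average each group's spectra, then overlay them. A displacement visible without fitting, which survives dropping any one rat, is hard to blame on noise. Also plot shift against RBC SNR within each group. If it remains ambiguous, rescan any available animals with more averages, a blood gas and hemoglobin, since anemia also lowers the ratio. To test the oxygen explanation, scan at two inspired oxygen levels and see whether the separation narrows as arterial PO2 rises.

At the meeting, show all fourteen points with a confidence interval for the difference, and say: "RBC-to-membrane ratio is down by a third, consistent with impaired gas transfer. The RBC peak fits 0.9 ppm higher, or 0.7 relative to membrane. In rats that may reflect poorer oxygenation, but we still need blood gases and a check for bias from the weaker signal." Histology can confirm injury but won't validate the shift, so you needn't wait for it.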